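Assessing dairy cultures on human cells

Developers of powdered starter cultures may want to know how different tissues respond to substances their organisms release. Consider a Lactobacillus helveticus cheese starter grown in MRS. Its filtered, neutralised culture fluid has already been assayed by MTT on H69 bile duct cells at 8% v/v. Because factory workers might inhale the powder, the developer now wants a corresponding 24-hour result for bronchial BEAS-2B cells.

Most people would reuse 8% and add a matching broth control. However, about 3% MRS alone can halve the BEAS-2B signal, roughly a tenth of what H69 requires, and a devastated control gives unreliable ratios.

Instead, dilute both culture fluid and pH-matched sterile broth twofold from 4% to about 0.06%, and test both lines. Retain only doses at which broth leaves each line at least 90% viable. At those doses, divide culture fluid viability by broth viability and compare the lines. Tolerance is sparsely documented, so always measure it under local conditions.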